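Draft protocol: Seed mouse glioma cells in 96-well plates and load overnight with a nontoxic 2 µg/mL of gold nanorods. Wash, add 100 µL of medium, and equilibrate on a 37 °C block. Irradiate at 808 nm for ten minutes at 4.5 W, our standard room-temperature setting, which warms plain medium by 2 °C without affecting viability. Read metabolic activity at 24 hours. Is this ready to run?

Comments: The draft retains an operating limit while changing the starting condition under which it was set. Such limits often depend on spare capacity that nobody recorded. Here the block removes about 15 °C of the gap between the cells and heat injury, so the nanorods are likely to receive credit for deaths caused by light alone.

It isn't ready. Tolerated power can shrink roughly three- to fivefold at 37 °C, even when bulk warming predicts a negligible thermal dose, probably in part because the cell layer is hotter than the medium. Expect substantial laser-only loss at 4.5 W, and do the following first.

1. Expose particle-free cells on the block to 0, 0.5, 1, 1.5, 2 and 2.5 W, matching plate, volume and time.
2. At 24 hours, divide blank-corrected signals by the 0 W value. Count cells and stain for death too.
3. Select a power below the first decline, with at least 90% viability in three experiments.
4. Substitute it for 4.5 W, and include untreated, laser-only and particle-only controls.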